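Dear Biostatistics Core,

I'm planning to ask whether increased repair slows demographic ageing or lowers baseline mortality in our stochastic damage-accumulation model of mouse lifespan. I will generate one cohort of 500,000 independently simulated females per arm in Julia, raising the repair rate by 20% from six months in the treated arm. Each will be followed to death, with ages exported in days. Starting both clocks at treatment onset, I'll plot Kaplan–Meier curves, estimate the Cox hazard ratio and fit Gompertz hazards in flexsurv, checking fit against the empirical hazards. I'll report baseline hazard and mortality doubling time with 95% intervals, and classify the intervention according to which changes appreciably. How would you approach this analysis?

The fitted Gompertz parameters summarise the level and slope of the population's log hazard. What matters is whether either could shift for reasons that would make the proposed classification misleading.

The time origin is one candidate, because a change in slope can appear as a change in intercept when hazards are extrapolated to another age. Starting both clocks at treatment onset gives the baseline a common, meaningful reference and excludes the untreated months. Deaths before six months do not bias the comparison, since both arms follow the same rules until then.

Curvature is another. Increased repair may take time to alter accumulated damage, and threshold models can show late mortality plateaus. A straight line forced through either pattern could suggest a different doubling time when the mature hazards are actually parallel. However, the plan already checks the fits against empirical hazards, and 500,000 deaths per arm should make consequential departures plain. Selective survival of less damaged animals can also flatten the slope, but that is part of demographic ageing, which is the stated question. It would become a problem only for a claim about individual ageing rates.

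The Cox ratio would be a time-averaged summary if the slopes differed, but the classification does not depend on it. Daily rounding is negligible against mouse lifespans, and complete follow-up removes censoring concerns. One cohort per arm is sufficient because the animals are simulated independently. The intervals will describe simulation error at the chosen parameters and will be very narrow, so judging changes by appreciable size is appropriate. Nothing prevents the answer from being that both parameters change.

None of these risks warrants altering the analysis, and it should go ahead as planned. It is very likely to give a reliable description of how a 20% increase in repair affects mortality in this model.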